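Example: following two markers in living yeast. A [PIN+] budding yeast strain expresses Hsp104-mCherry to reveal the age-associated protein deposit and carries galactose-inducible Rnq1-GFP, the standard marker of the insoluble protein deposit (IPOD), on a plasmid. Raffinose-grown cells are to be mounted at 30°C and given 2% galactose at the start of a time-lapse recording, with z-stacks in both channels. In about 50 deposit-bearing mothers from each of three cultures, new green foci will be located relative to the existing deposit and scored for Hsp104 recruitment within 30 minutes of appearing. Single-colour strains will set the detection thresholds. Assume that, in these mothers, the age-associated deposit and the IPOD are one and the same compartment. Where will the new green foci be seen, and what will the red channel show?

I'll follow the Rnq1-GFP from its synthesis. Raffinose leaves the GAL promoter unrepressed, so galactose should induce it promptly, with fluorescence lagging while GFP matures. It starts as diffuse cytoplasmic protein. In a [PIN+] cell it then adds to existing Rnq1 amyloid, which is concentrated at the IPOD but also present as small, mobile seeds. Some stays soluble, and some passes into the bud.

Could overexpression send it somewhere misleading? Abundant protein could enlarge scattered seeds into visible foci, especially late in induction. To change the answer, though, those would have to capture so much that the IPOD stayed unlabelled. That seems unlikely, because induced Rnq1-GFP is a standard way to mark this compartment, and the IPOD already offers a concentrated template. The recording also begins at induction, so it covers the period when expression is lowest. I would allow for extra puncta and track each mother's dominant, persistent focus.

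Next I follow the red signal. Hsp104-mCherry is already on the age-associated deposit, which by assumption is the IPOD. Green arriving there will therefore be Hsp104-positive from its first detectable frame. Scoring that as recruitment within 30 minutes would confuse existing chaperone with newly arriving chaperone, so I would record prior red signal separately. Hsp104 can also bind stray Rnq1 aggregates, making position relative to the original deposit more informative than red overlap alone.

I expect the main new green focus in most mothers to appear on the existing red deposit and to move with it as it brightens. The red channel should show that same focus persisting, perhaps gaining intensity, without a separate major deposit forming. Minor green puncta may appear elsewhere and acquire some red, but a dominant green focus that consistently stayed apart from the old deposit would contradict the assumption.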